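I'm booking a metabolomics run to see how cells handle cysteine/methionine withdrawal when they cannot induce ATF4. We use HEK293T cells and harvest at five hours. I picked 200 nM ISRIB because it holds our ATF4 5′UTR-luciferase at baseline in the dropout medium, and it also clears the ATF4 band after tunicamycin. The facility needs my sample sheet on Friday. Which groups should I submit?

Confirm that your ISRIB group really lacks ATF4 induction before paying for it. In this medium the reporter rises weakly and can be fully blocked while the endogenous protein is only partly reduced. Your tunicamycin blot cannot settle that. The evidence for this mismatch is narrow, so measure it in a pilot.

1. Set up complete medium, dropout medium and tunicamycin, each with and without ISRIB. Add an ISRIB dose series in dropout medium.
2. Collect luciferase readings and ATF4 blots together at five hours. A full tunicamycin block confirms that the compound works.
3. Check that induction stands well above replicate noise. Then divide the drop caused by ISRIB by the rise caused by stress, separately for each readout.
4. Choose the dose from the blot, watching for a plateau.

Submit fed and starved groups, each with vehicle and that dose. If ATF4 stays above the fed level, describe the treatment as partial suppression. Add ATF4-knockout cells if your question requires the protein to be absent.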